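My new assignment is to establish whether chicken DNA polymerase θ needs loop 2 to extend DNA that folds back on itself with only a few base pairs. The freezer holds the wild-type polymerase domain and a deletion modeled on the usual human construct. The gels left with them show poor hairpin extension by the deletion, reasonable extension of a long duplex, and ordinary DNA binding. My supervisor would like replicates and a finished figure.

Gels like these can come from an enzyme that still holds DNA but no longer seats the primer properly. A long duplex may stay in place anyway, while a barely paired hairpin needs every contact. The missing support could be the loop body, but it could equally be one ordered hinge residue. The usual loop 2 boundaries can include a primer-binding arginine, so I have a specific suspect. Replicating the duplex and binding controls would leave me unable to tell which loss matters.

First, I will align the chicken protein to a DNA-bound polymerase θ structure, find both endpoints and mark every nearby DNA contact. Wherever the structure is uninformative, I will treat conserved edge residues as suspects, especially arginine and lysine.

Second, I will design a deletion within the disordered, variable interior that leaves all those residues alone. That construct asks my supervisor's actual question.

Third, I will put only the arginine back into the freezer construct. If the mapping gives no clear candidate, I will shorten that deletion from each end separately.

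Fourth, I will change each suspect to alanine in the intact domain. I should order all of these together.

Fifth, I will titrate the whole set and wild type over a thousandfold range on the hairpin, then plot how much enzyme each needs for equal conversion.

If the interior deletion and add-back extend well while the alanine mutant falters, my figure will show a hinge requirement and a body that is dispensable here. If sparing the hinges still leaves a folded enzyme impaired, the body probably contributes, and I will mutate its conserved residues together in case they are redundant.

The evidence for arginine rescue is narrow, so I cannot assume it holds in chicken. Even a clean rescue would not settle lesion bypass, end joining in cells or the other loops. Each needs its own boundary comparison.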